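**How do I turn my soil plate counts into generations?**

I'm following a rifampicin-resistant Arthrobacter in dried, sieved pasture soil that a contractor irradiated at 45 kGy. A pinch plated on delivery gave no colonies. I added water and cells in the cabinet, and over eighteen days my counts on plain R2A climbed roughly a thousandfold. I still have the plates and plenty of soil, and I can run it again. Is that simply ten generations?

**Best answer**

Colonies on R2A come from anything alive in the soil that can grow there, which means your strain plus any radiation survivors. Dry soil can retain viable *Deinococcus* even at your dose. Add water, and the killed biomass becomes food. As a matter of arithmetic, ten cells per gram doubling twice daily pass a million per gram within nine days. Your pinch could have missed them entirely.

I can't say how likely this is, because the evidence is sparse. For now your count is an upper bound, and two checks matter most.

**Find out what you counted.** Test representatives of every colony type by strain-specific PCR. Don't go by looks, although pink or red colonies are suspicious. In a new run, you can instead plate in parallel on R2A with and without rifampicin, provided uninoculated soil yields nothing on the rifampicin plates.

**See what the soil grows by itself.** Incubate replicate uninoculated portions with matching moisture, temperature and handling. Plate at every time point, including day eighteen, keep the plates a week or longer and state your detection limit.

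Then calculate net doublings as log2(fN/N0). Here N is the total count, f is the share confirmed as your strain and N0 is its day-zero recovery. Put both counts on a per-gram dry soil basis. With blank controls and confirmed colonies, your answer of about ten holds and the soil needs no more treatment.

If the controls grow, survivors may have suppressed your strain too, so rerun. Within a few days of inoculating, autoclave the soil in its final bottles, trying 123°C for 20 minutes with about 50 g of moist, irradiated soil per 500 mL bottle, and retest. Treat every bottle alike, as autoclaving changes the chemistry. Use washed cells, count on day zero and continue to the plateau with both checks. Give future batches the wet incubation test before use.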